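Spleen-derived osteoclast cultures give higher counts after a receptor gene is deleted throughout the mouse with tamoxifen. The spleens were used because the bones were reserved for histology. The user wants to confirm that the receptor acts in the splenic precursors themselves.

Most people first add mice and match seeding more carefully. Both preserve the problem: the precursors came from a mutant body, whose lingering influence may cause all of the difference.

Instead, isolate splenic macrophages from undosed floxed CreERt2 mice and Cre-negative littermates. Give matched portions 4-hydroxytamoxifen or vehicle, check that the receptor is gone, and add RANKL. Calculate treated minus vehicle for each genotype, then deduct the Cre-negative value. If efficient deletion fails to recreate the rise, suspect other cells. Do not cite the earlier counts as evidence of intrinsic action.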